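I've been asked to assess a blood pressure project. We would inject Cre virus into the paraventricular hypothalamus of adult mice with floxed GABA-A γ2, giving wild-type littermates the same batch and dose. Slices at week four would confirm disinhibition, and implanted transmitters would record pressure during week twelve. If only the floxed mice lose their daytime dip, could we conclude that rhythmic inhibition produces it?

The obvious objection is Cre toxicity, but the wild types receive the same virus, so that alone couldn't explain a difference.

What bothers me is that an unbroken stress continues for two months after our last look at the cells. Injury can mount throughout such a gap, until a result reflects lost tissue. I remember that cerebellar interneurons expressing a viral calcium indicator can look excellent after a few days and be degenerating within two weeks, for reasons still unknown.

Our stress is the disinhibition itself, which the controls never experience. Deleting γ2 in adults can look clean at four weeks yet kill these neurons by eight to twelve, probably through excitotoxicity. I don't know how that would affect pressure, but we could be crediting rhythmic inhibition with something that simply requires a living nucleus. So the conclusion wouldn't follow.

I'll propose recording from the outset, with cleaved caspase-3 staining and neuron counts independent of the viral label at weeks four, eight and twelve, to see whether the dip disappears before degeneration begins. To test the rhythm itself, we should replace γ2 in adults with a constitutive copy, then confirm that inhibition persists equally by day and night and that the neurons survive to the final recording.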